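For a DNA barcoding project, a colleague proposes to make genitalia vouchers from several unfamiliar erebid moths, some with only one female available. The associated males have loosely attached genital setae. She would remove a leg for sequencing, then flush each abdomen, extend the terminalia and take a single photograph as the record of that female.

I'd add a photograph before flushing or extension. In the mimallonid Micrallo minutus, a female pouch filled with loose setae loses most of them when extended, leaving later pictures misleadingly bare. My bet is that those setae come from mating, so these males make me suspicious enough to check. Extend slowly and compare matching views. If setae escape, my first try would be to document them from the retracted picture and bottle each side's spill for comparison with both sexes. Where no pouches or lodged material appear, she should continue as planned.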